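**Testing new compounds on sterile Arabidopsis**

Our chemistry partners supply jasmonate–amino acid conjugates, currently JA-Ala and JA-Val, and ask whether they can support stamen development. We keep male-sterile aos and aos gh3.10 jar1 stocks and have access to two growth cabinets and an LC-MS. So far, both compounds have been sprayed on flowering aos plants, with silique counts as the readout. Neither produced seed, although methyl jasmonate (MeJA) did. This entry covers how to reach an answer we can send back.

1. Record those negatives as inconclusive. Sprayed JA-Ile, the known hormone, also essentially fails, and free jasmonic acid works poorly. Conjugates probably struggle to enter closed buds, so success with volatile MeJA shows only that the plants can be rescued.
2. Check this locally, because the evidence is limited. Spray six or more plants per group daily for two weeks with 0.1% Tween-20, 500 µM JA-Ile or 440 µM MeJA. Isolate the MeJA group to contain its vapor.
3. **Make JA-Ile rescue reproducibly before judging any candidate.** Application inside buds is worth trying but unproven. Do not count on dipping or doubling the dose. If nothing works, measure COI1–JAZ binding with several JAZ proteins.
4. Never substitute whole-flower LC-MS for step 3. Flowers can contain normal JA-Ile levels and remain sterile.
5. Apply candidates identically beside all three controls, recording responding plants and recurring siliques per plant. Failure now indicates lower activity or poorer delivery.
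6. Include the triple mutant, confirming by LC-MS that it lacks detectable JA-Ile. Rescue confined to aos suggests conversion to JA-Ile.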